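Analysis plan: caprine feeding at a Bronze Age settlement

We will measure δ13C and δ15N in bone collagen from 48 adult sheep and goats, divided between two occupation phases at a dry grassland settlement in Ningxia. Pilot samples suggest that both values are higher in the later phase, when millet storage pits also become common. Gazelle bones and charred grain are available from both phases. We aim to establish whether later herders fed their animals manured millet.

Wild grazing alone could raise both values. In semi-arid northern China, wild C4 herbs average about 2.3‰ higher in δ15N than coexisting C3 herbs, or roughly 1–5‰ by species. We will therefore estimate each phase's C4 fraction, f, from δ13C and subtract 2.3‰ × (f_late − f_early) from the nitrogen difference, propagating uncertainties. We will repeat this with offsets of 1–5‰, zero and −1‰. Only a clearly positive residual will make manuring a candidate. Because findings elsewhere are mixed, we will check the offset against the gazelles' slope of δ15N on f.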